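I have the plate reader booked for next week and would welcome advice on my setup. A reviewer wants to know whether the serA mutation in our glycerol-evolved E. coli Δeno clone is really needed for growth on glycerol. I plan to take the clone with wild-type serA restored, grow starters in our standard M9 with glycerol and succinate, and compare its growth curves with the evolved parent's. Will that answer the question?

Make one change: leave glycerol out of the starters. With it present, some revertant cultures go on to grow within hours to days and carry new serA mutations, so you could wrongly tell the reviewer that your mutation is unnecessary. Washing alone won't stop this.

Pick about eight verified revertant colonies into separate tubes of M9 with xylose and 40 mM succinate. A reasonable first guess for xylose is 5 to 10 mM. Grow the parent in that medium too.

Give the cells three washes in carbon-free M9, spinning for three minutes at 6,000 × g. Load the plate at OD600 0.01 in M9 with 20 mM glycerol, adding succinate to a parallel set of wells to show that the cells are alive.

Keep the reader for at least five days, over which you can expect the revertants to remain flat on glycerol alone. Show individual curves, since averages conceal escape, and sequence serA from end to end in any revertant that rises. With a growing parent and live, flat revertants, tell the reviewer that the data support necessity.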